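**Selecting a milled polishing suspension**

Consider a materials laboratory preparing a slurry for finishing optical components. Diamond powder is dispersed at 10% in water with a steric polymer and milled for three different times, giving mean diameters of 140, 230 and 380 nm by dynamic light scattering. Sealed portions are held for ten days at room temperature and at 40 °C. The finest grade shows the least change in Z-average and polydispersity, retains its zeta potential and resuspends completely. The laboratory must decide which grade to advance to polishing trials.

The first consideration in interpreting such data is whether the solid can travel through the liquid in dissolved form. In concentrated suspensions of appreciably soluble crystals, it can. Solubility rises as particle radius falls, so the finest particles dissolve and supply a small population of large crystals. Warming hastens the process, and light scattering may miss the resulting needles altogether. Those systems must be examined by microscopy before they are ranked.

Diamond does not dissolve in water. Reducing its particle size therefore creates no supply for crystal growth, and storage at 40 °C does not alter this. The suspension can deteriorate by aggregating or by settling into a cake, and the conventional measurements are suited to both.

The assessment proceeds in five steps.

1. Resuspend each sample by a fixed procedure, and record whether any sediment remains. Avoid strong sonication, which could break up the aggregates being sought.
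2. Dilute in filtered vehicle of matching pH and ionic strength, using the same dilution for all grades.
3. Obtain replicate readings of Z-average and polydispersity. Calculate the percentage size change as 100 × (final diameter − initial diameter)/initial diameter, and compare it with the repeatability of the measurement.
4. Compare zeta potentials before and after storage, remembering that a steric polymer can protect particles even when their charge is modest.
5. Select the grade that meets the required size, changes least and resuspends fully, and confirm its behaviour on a separately milled batch.

On these criteria, the 140 nm grade should go forward. Its small size is an advantage for storage, since finer particles settle more slowly, and there is no reason to prefer gentler milling as a protection against recrystallisation. The conclusion covers the period and temperatures tested. Longer storage is needed to assign a shelf life, and the polishing trials will establish whether the grade gives the required finish.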